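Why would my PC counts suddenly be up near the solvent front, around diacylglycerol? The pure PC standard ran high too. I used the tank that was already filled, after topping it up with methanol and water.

Your solvent is almost certainly too polar after the top-up. Extra methanol and water carry PC up the plate, where it crowds together with diacylglycerol and the other neutral lipids. An old chloroform mixture may already have drifted that way through evaporation. Since the pure standard ran high too, the shift is chromatographic and gives you no reason to think your PC has been converted to diacylglycerol.

1. Empty the tank into the appropriate solvent waste, discard the paper liner and let the tank dry.

2. Make your usual mixture from scratch. Chloroform/methanol/water at 65:25:4 by volume is a good default and should be one clear phase.

3. Add a new liner, fill to a depth of 0.5 to 1 cm, keeping below the origin, and leave it covered for 30 to 60 minutes.

4. Run PC and diacylglycerol standards before risking more samples. Expect PC at an Rf of roughly 0.2 to 0.4, with diacylglycerol near the front.

If PC still runs high, check that the lid seals, since evaporation holds the front back while the spots keep moving. Then try a plate dried at 110 °C for 30 minutes, because damp silica retains lipids less well. Failing that, use fresh solvent bottles and a new pack of plates.

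Don't report the counts from this run as PC, because that zone may also contain fatty acid and other labelled lipids. Rerun leftover extract if you have it. Otherwise, provided you haven't charred or destructively sprayed the plate, scrape the zone and extract it two or three times with chloroform/methanol/water at 1:2:0.8. Adjust the pooled extracts to 2:2:1.8, dry the lower phase under nitrogen and respot, counting an aliquot to check recovery.

In future, replace the tank contents when the level drops, as you can't tell how much of each component has evaporated.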